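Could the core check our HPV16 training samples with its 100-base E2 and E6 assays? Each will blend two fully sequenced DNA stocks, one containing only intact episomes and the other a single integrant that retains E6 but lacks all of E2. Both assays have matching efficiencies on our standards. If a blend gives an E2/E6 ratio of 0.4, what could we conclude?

Unequal amplification is the usual concern with ratios, but your matched efficiencies dispose of it.

Your request does resemble a risky practice, in which one small site is trusted to reveal every variety of a rearrangement. That fails when some varieties leave the site untouched. In patient DNA, integrants broken elsewhere between E1 and L1 still yield E2 product and get counted as episomes, which is why unknown samples need long amplicons across that region.

Your blends contain just one kind of integrant, and its deletion removes our entire target. Every episome contributes both signals, and every integrated copy contributes only E6. A ratio of 0.4 would therefore mean that about 60% of viral copies are integrated. We'll run the standard pair and report one minus the ratio.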